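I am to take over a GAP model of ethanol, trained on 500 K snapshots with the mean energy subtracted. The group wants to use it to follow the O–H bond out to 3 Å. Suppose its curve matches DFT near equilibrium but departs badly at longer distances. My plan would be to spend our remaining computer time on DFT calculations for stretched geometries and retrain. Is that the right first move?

The mean subtraction makes me pause, because it matters for linear ACE. There, it buys slightly lower test error at the cost of worse extrapolation, including a false energy drop along azobenzene's nonreactive torsion. For this very O–H stretch, ACE agrees qualitatively with DFT only when its one-body terms are fixed to isolated-atom energies. If I were inheriting an ACE fit, I would change that first.

But this is GAP, a kernel model without explicit body ordering. Switching it to isolated-atom references makes essentially no difference to ethanol's O–H curve. Whatever the reason for that contrast, changing the reference won't repair my scan.

What I do know is that 500 K snapshots contain nothing like a 3 Å O–H distance. I need data there. I'll generate geometries across the stretch, varying the rest of the molecule too, and compute energies and forces with settings consistent with the training set. After refitting, I'll compare against about ten new DFT points kept out of training.

I'll leave the energy reference alone and spend the time on stretched geometries.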